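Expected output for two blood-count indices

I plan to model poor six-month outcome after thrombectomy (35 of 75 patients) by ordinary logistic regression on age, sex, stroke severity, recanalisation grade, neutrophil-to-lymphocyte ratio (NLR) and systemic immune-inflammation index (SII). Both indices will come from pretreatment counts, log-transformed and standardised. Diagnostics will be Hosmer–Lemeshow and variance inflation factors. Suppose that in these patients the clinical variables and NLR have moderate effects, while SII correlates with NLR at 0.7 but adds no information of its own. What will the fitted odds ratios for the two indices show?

Following the counts into the model, log SII is log NLR plus log platelets, and standardising only changes the scale. The NLR signal thus enters twice, but SII's coefficient depends on what remains after accounting for NLR, which by your assumption is uninformative. The effect therefore stays with NLR on average. What gets lost is precision: a correlation of 0.7 gives a variance inflation factor near 2, widening standard errors by about 40% without making the fit unstable.

At the fitting step, about six events per predictor raises the possibility of small-sample bias or separation. Separation needs almost perfect prediction or a sparse category, which is unlikely with moderate effects and a 35 to 40 split, provided recanalisation isn't divided into tiny groups. Bias might enlarge log odds ratios by roughly 10–20%, well below the sampling error, and gives a null coefficient no particular direction.

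Expect an NLR odds ratio above 1, near its true value or slightly exaggerated, and an SII odds ratio scattered around 1, with their errors tending in opposite directions. Both intervals will extend roughly twofold either way. SII's will include 1 about 95% of the time, and NLR's may well include it too, despite the real effect.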